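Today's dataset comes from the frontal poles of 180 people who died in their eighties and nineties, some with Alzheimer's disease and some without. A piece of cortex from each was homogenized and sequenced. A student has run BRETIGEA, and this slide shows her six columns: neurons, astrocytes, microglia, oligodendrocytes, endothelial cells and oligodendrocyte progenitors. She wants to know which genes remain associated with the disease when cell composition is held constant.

That sixth column would catch a specialist's eye, because it is a progenitor score inferred from bulk cortex. If genes report a cell's abundance, they should rise and fall together across brains. These progenitor markers hardly do. Their typical correlation is around 0.1, against roughly 0.4 to 0.8 for the other types. The program fills the column anyway, so she should expect to drop it.

How does she make sure? She takes a hundred top markers per type and computes the median of their pairwise Pearson correlations. Next she picks fifty at random from the top five hundred, or twenty-five from two hundred fifty for progenitors, and scores the brains again. After a hundred rounds, she correlates the results. Where markers disagree and the brains keep changing order, that type comes out.

Then she regresses uncorrected expression on diagnosis, batch, RNA integrity, age, sex and the remaining scores, usually five. Remember that those correlations are rules of thumb for old cortex. With young brains or another marker panel, give progenitors a fresh test.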